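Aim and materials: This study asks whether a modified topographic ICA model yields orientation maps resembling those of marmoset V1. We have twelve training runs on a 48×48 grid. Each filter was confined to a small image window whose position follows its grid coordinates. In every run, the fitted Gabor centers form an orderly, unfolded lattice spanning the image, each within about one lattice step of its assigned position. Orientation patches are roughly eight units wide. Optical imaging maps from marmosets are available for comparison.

Choice of coordinates: All measurements will be made on the model grid. Grid maps exaggerate the likeness to cortex when global retinotopy is missing, because separate clusters can then overlap in the image and mix their orientations. Such models must be judged in visual space. Here the fitted centers preserve grid order throughout, and their scatter is small beside a patch's width. Replotting the units at those centers would reproduce essentially the same domains.

Measurements: For each run, we will exclude poor Gabor fits and display orientation on a color wheel that repeats every 180°. We will estimate the map's period from its spatial power spectrum. A pinwheel will be recorded wherever orientation turns through 180°, in either direction, around a small closed loop. Counts will be expressed per squared period, which allows grid units to be compared with millimeters of cortex.

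Comparison: The marmoset maps will pass through the same procedure, with smoothing matched relative to the period. We will report differences with confidence intervals, treating runs and animals as the replicates.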